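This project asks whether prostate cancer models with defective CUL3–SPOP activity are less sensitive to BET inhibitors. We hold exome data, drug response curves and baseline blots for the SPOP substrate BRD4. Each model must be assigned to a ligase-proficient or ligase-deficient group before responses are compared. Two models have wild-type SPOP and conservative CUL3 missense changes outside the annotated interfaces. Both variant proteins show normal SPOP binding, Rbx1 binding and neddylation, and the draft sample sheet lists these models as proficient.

Both models will remain unassigned until their handling of BRD4 is tested. A cullin can assemble normally yet fail to degrade a substrate, apparently because its adaptor binds that substrate less well. An inactive model placed in the proficient group could obscure the drug effect we want to estimate. Steps 2 and 3 supply the main evidence that the current labels lack.

1. We will compare empty vector, wild-type CUL3 and each variant at matched cullin and SPOP expression, using nonsaturating doses. With S as normalized BRD4, activity is (S_vector − S_variant)/(S_vector − S_wild-type). We will calculate it only if wild type clearly lowers BRD4.
2. We will immunoprecipitate SPOP in each condition and report recovered BRD4 divided by recovered SPOP. Brief proteasome inhibition will first equalize inputs, since surplus substrate can conceal poor binding.
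3. We will deplete CUL3 and SPOP separately in both models and several wild-type models, confirming each knockdown. A rise in BRD4 indicates a working pathway. No rise, when controls respond, suggests prior inactivation.
4. We will verify turnover through half-life, ubiquitination and mRNA measurements, with degron-mutant BRD4 as a negative control. Apparent defects will be tested by restoring wild-type CUL3. If degradation fails despite normal recruitment, we will examine ubiquitin transfer.
5. Without reference to drug response, we will label models proficient if activity is near one and depletion raises BRD4, and deficient if activity is near zero and depletion does not. Others will be indeterminate.
6. We will then compare log IC50 between groups, repeating the analysis with indeterminate models placed in each group in turn.

Support for such scaffold defects is sparse and qualitative, so neither variant is presumed inactive. The assignments will apply to BRD4 only.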